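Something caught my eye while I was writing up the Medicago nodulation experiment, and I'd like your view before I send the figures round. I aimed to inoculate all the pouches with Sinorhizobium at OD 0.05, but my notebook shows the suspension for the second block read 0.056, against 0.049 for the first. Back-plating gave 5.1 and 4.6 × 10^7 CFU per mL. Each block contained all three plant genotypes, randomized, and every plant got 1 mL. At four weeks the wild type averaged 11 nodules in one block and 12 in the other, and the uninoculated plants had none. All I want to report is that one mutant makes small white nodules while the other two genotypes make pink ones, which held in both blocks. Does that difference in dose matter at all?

No, it doesn't matter. Your viable counts differ by only about 10%, which is within ordinary plating error, and both doses are far above what limits nodulation in pouches.

Every genotype was also present in each block, so dose can't account for a difference between genotypes. The small white nodules appeared in both blocks, the wild type behaved consistently, and your uninoculated controls were clean.

In the methods, write that each plant received 1 mL at approximately OD 0.05 (4.6 to 5.1 × 10^7 CFU per mL), and send the figures round as they are.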